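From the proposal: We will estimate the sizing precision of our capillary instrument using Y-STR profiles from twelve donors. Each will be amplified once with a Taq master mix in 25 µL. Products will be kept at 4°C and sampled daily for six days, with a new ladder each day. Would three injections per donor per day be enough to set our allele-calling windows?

From the review: The number of injections matters only if each day's material is the same, and you will be drawing from a reaction that nobody has stopped. Enzymes often keep working in the cold, so the substance of interest dwindles while its product builds up. Mouse blood can lose most of its plasma arginine in two hours on ice, probably because an enzyme goes on converting it to ornithine.

Your tubes retain Taq, magnesium and nucleotides alongside the amplicons. Any lengthening would be scored as instrument drift, giving needlessly wide windows, and further injections would not average it away.

Fully A-tailed product can in fact gain a second untemplated base, probably from residual Taq. At susceptible loci, expect this N+1 peak to reach a fifth to a third of the true peak's height by the end of your series. Eventually it can take over, and pushing A-tailing harder makes matters worse. Please inject a reference immediately after cycling, and freeze six single-use aliquots per donor at −20°C at the same time. Thaw one each day, and use a pilot with those aliquots to decide whether triplicates suffice.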